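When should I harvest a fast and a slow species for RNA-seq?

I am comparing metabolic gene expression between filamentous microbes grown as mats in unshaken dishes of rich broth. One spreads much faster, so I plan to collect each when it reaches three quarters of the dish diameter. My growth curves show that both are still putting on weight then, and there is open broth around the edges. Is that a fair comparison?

Best answer: Match them on the free amino acids left in the broth. Your target covers about 56% of the surface, because coverage is the diameter ratio squared. In a shallow plant-based broth, half the amino acids may be gone at just 20% coverage. Mats go on spreading and gaining weight after the supply ends, so your curves cannot reveal the shortage, and neither can a sugar test. Even equal depletion is unsafe, since one species may reorganize its metabolism while another barely reacts.

Using one batch of broth at one depth, run a pilot for each species across 10–80% coverage. Remove hyphae and protein, then run the samples on an amino acid analyzer alongside uninoculated broth. The fraction remaining is the spent concentration divided by the uninoculated concentration. Pick a size that leaves about half or more, and pool mats for extra tissue.

Inoculum vigor shifts the timing, so assay every real dish too. Set acceptance limits beforehand, perhaps 40–70% remaining, although that range is unvalidated. Check that residual concentrations agree between species, and report them.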